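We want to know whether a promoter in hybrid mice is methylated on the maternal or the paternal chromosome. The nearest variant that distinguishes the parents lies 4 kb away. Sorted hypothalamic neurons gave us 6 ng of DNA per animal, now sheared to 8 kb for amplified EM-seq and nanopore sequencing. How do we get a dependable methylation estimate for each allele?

An allele's methylated fraction p, estimated from n independent molecules, has standard error √[p(1 − p)/n]. Only molecules spanning both variant and promoter count, and PCR copies add nothing to n.

A strand amplifies only if it is unbroken between its adapters. With b random breaks per base and length L, that probability is exp(−bL). The usual denaturation, in 20% formamide at 85 °C, therefore probably costs you the very strands you need. Since each percentage point of formamide lowers melting temperature by about 0.6 °C, solvent can replace some heat.

After TET2/BGT protection and cleanup, elute in 6.6 µL and add 13.4 µL formamide, making 67%. Heat at 80 °C for 10 minutes and chill immediately. Assemble the 100 µL deamination directly, as APOBEC tolerates the carryover. Purify, amplify with KOD One, and remove short products.

Calculate p for each allele from deduplicated spanning reads, after confirming conversion in an unmethylated spike-in. Evidence for improved complexity is limited, so compare n under both conditions on a split sample at equal depth.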